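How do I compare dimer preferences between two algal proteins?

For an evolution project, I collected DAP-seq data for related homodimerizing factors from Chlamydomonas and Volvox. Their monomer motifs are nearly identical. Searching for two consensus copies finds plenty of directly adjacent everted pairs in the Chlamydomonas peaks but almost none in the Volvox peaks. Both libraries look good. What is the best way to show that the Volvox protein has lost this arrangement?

First establish that it has. In directly adjacent sites, one subunit can recognize something unlike its monomer motif, so the Volvox protein might still favor this arrangement while escaping your search.

Run high-throughput SELEX separately on each full-length protein with long random inserts, and discover matrices spanning both halves without imposing the consensus. Check their enrichment against shuffled peaks. Wherever a half looks different, swap its informative bases and rescan. A severalfold decline supports its contribution. The precedent is limited to plant MYBs, so confirm any candidate by gel shift beside a single-site probe.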